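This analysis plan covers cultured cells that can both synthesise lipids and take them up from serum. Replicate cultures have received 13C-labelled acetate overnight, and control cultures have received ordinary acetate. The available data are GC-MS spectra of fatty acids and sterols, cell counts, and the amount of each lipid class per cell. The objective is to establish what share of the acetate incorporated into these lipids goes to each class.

Enrichment alone will not be used to rank the pathways. Equal incorporation into a pool five times larger gives one fifth of the excess, which can be lost against natural 13C. Nor does a large pool imply high synthesis, since uptake can supply it.

1. We will predict each excess as incorporated tracer carbon divided by pool carbon, using independent estimates of both.
2. If a prediction approaches control scatter, we will incubate about 10^8 cells for 16 hours in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate, holding other nutrients constant. This tracer has negligible natural background.
3. We will transesterify the lipids, separate methyl esters and sterols by thin-layer chromatography, and count them. Incorporation equals band dpm divided by medium dpm per nmol of total acetate, expressed per hour and per cell.
4. The 13C spectra will identify which sterols are made. Flat enrichment will yield only an upper bound, for comparison with the radiolabel rate.

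These rates cover retained acetate label and omit other precursors. Dilution remains a proposed explanation for any disagreement, which delipidated serum could help test.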